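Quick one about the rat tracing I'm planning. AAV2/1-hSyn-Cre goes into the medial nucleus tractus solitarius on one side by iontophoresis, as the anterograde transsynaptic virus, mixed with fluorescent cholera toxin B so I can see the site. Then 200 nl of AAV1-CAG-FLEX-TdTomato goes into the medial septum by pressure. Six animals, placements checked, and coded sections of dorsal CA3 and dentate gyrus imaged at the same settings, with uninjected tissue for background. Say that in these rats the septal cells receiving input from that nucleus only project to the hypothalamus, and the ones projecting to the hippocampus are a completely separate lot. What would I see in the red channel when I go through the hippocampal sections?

Red labelling requires Cre and the FLEX reporter to meet in one neuron. AAV1 carries Cre from the nucleus tractus solitarius into some of its postsynaptic partners, and the septal injection supplies the reporter. Those septal cells fill with tdTomato, including their axons. Under the stated assumption, the axons run to the hypothalamus. The separate hippocampus-projecting cells may take up the reporter but lack Cre, and onward transfer across a second synapse should be negligible.

One possible complication is that AAV1 also travels retrogradely. Cre could reach neurons projecting to the brainstem site, but hippocampus-projecting septal cells are not a recognised source of such input. The reporter could likewise travel back from the septum to Cre-positive cells elsewhere, but these would also need hippocampal collaterals to appear in the sections. That combination of inefficient steps should give few fibres, if any. Local spread poses a similarly small risk, since iontophoresis keeps the Cre deposit compact, placements are checked, and reporter spreading beyond the septum still needs Cre.

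The other concern is Cre-independent expression, as FLEX preparations can contain a few already recombined genomes. With a strong promoter and a large septohippocampal population at the injection site, this could label an occasional axon, which uninjected tissue would not control for. Mimicking a real terminal field would require substantial leak, which is unlikely with a sound preparation. A reporter-only animal would identify the source if fibres did appear.

The red channel in dorsal CA3 and dentate gyrus should therefore look essentially like the uninjected background, with autofluorescence and at most a rare stray fibre, but no organised tdTomato axon plexus. Cholera toxin B does not cross synapses appreciably and should add no hippocampal signal. Red cell bodies in the medial septum and red axons in the hypothalamus would confirm that the tracing worked.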